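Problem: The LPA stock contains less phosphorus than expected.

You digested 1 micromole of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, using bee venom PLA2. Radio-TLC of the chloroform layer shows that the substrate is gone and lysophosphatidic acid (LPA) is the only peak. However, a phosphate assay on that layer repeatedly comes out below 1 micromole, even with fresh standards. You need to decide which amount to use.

Use the assay value. Besides extraction losses, the enzyme may have dephosphorylated some LPA, probably through contaminating phosphatase. The resulting monoolein has no label, so one radioactive peak proves neither full yield nor purity. No usual extent is known, so check your lot. Re-extract the aqueous layer with butanol to remove LPA, count the remaining phosphate, subtract a no-enzyme control and divide by input counts to get the fraction dephosphorylated. Confirm monoolein by neutral lipid TLC with primuline staining. If it is present, purify the LPA and use less enzyme next time.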